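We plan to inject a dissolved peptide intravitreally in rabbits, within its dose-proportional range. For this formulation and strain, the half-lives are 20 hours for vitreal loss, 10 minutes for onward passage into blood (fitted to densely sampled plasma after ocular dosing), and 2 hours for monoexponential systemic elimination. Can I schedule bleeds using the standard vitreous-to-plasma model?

Best answer: That model treats exit from the eye as entry into blood. Skipping a step in any chain matters when the omitted step is nearly as slow as the slowest one retained. After ocular dosing, this can put the real peak many hours beyond the scheduled bleeds. Experience differs among labs, so check the onward rate for the drug in question.

You already have that rate, from the right kind of data. It is 120 times the vitreal rate, so very little peptide can accumulate in between.

Go ahead with direct transfer, which predicts a peak near 7.5 hours. Bleeds at 1, 3, 5, 7, 9, 12, 24, 48, 72 and 120 hours will cover the rise, peak and decline.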